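A fly can eat blue food and show no blue in its gut. I've been reading about feeding assays scored by gut colour, in which papaverine makes the dye indigo carmine less visible, for reasons unknown. The missing colour gets counted as avoidance. What interests me is that the substance under test also alters the means of keeping score.

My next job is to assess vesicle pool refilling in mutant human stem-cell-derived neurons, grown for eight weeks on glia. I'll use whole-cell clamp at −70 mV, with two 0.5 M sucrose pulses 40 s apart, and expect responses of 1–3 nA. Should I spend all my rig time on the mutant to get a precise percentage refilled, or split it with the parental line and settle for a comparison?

Sucrose is my papaverine, and current collected through the pipette is my dye. Can the first spoil the second? In cultured hippocampal neurons it can, since access resistance may roughly double by the second pulse. That cuts the driving force and makes refilling look incomplete. For human cells this is only a suspicion, but a percentage standing alone could blame the mutation for my electrode.

I'll split the time. Fly workers can change dyes, whereas I'm keeping the pipette and must monitor it. I'll apply a 5 mV hyperpolarizing step about 100 ms before each pulse, and take step size over peak capacitive current as the access resistance. Those paired readings should settle whether it rises here. I'll report the charge ratios as relative recovery, after checking that the lines have similar resistance changes and similar response sizes, because an equal rise costs the larger current more.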